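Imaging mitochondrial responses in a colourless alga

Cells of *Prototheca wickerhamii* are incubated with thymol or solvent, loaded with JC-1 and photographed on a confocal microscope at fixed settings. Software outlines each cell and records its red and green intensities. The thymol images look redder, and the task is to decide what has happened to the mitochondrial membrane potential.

Redder usually means hyperpolarized, but in this species the depolarizing agent CCCP can also raise the ratio. Evidence is limited to one strain and cytometry protocol, so test your imaging conditions. Stain CCCP-treated cells alongside the others, subtract background, and divide each red/green ratio by the solvent ratio. Unless CCCP gives a value clearly below 1, the thymol images show at most a possible mitochondrial perturbation of unknown direction. If it does, read them conventionally for now, and confirm with another potential-sensitive probe that passes its own uncoupler control.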